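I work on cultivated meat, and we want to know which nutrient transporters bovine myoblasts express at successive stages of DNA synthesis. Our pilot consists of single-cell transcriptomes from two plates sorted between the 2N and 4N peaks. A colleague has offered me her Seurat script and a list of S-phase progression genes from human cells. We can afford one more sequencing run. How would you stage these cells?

Spend that run on paired DNA and RNA from individual myoblasts, including G1 controls. Calculate each cell's replicated share of genomic bins, choose genes that vary with it, and order your pilot with them. Your colleague's list is unlikely to transfer well. Seurat, meanwhile, falls back on G1 when both scores are negative. That can mislabel over half of replicating mouse embryonic stem cells, where you might expect a quarter, leaving S calls early and G2/M calls late. This is unconfirmed in cattle, so test the labels against your DNA results.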